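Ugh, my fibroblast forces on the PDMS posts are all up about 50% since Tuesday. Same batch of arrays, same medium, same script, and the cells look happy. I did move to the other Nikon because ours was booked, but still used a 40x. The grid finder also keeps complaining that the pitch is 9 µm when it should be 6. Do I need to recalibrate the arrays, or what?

Your arrays are almost certainly fine. The other Nikon probably has its 1.5x intermediate magnifier engaged, so you're imaging at 60x while the script assumes 40x. That makes a 6 µm pitch read as 9 µm and inflates every deflection, and therefore every force, by the same 50%.

Check these in order:

- Look at the magnification changer on the microscope body, which on a Ti or Ti2 is marked 1x and 1.5x. Set it to 1x, or keep it and update the script. Someone may have moved it since your session, so trust your images over its current position.
- If that isn't it, compare the cameras and binning. Pixels two thirds the size have the same effect, and you just need to enter the new value.
- Check for a different camera adapter. Going from a 0.7x coupler to a 1x gives about 1.43 times the magnification, with the same fix.

To confirm, image a stage micrometer with the settings you used. If you don't have one, measure across ten pitches in a cell-free part of an existing image and divide 60 µm by that distance in pixels. That is your true pixel size, and it should be about two thirds of the script's value. Don't rely on the metadata, which can miss a manual magnifier.

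You shouldn't need to repeat any experiments. Rerun everything since Tuesday with the correct pixel size, and check that the pitch comes back as 6 µm. Dividing the forces by 1.5 is fine for a quick look, but rerunning is safer because the grid finder may have misplaced the resting positions, and your thresholds were also on the wrong scale. Any cell areas or strain energies will be 2.25 times too high, so redo those too.

It's worth having the script stop whenever the pitch is more than a few percent off, so the next microscope swap gets caught immediately.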